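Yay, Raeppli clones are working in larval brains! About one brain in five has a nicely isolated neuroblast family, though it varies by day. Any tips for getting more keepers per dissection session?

Nice, one in five is a workable start! The biggest gain will probably come from tuning the heat shock, so tally your next rejects as blank or crowded. If most are blank, lengthen the shock, and if most are crowded, shorten it. Try half, the same and one and a half times your current duration on sibling vials. Some blank brains are the price of good isolation.

The daily variation most likely comes from larval age and uneven warming. Collect larvae hatched within 2 to 4 hours, keep about 30 to 50 per vial, and shock at a fixed age. Use the same food depth and submerge vials in a water bath to above where the larvae can crawl. If you get mostly tiny clones, allow longer before dissection, or shock nearer 24 hours after hatching, as neuroblasts resume dividing.

To save effort, select against any balancers using larval markers, and screen freshly dissected brains under fluorescence before fixing or mounting. Test this once against the confocal so you aren't discarding dimmer colors. Mount with spacers so families aren't squashed together, and survey at 20x before taking stacks.

Finally, score by clone, checking both lobes and the nerve cord if your question allows. A busy brain can still hold a keeper with a distinct color, one neuroblast and a coherent axon bundle.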